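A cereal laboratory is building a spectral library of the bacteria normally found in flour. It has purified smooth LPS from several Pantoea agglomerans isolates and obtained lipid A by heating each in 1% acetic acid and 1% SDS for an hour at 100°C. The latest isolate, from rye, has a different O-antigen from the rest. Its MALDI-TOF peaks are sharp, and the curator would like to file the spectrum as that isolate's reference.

**Question 1. Do sharp peaks make this a trustworthy reference?**

They do not. The instrument sees released lipid A and hardly registers intact LPS, so a small, unrepresentative fraction can give an excellent spectrum. Members of one species can differ in how readily their LPS splits. An unfamiliar O-antigen hints at a different core, which might affect this. That explanation is unproven, and evidence of resistance is too sparse to predict its occurrence in Pantoea, so each isolate needs testing.

**Question 2. How should the curator find suitable conditions?**

She should set aside spare LPS and a day or two. First she gives a small portion the routine treatment, beside an isolate known to cleave. She then silver-stains an SDS-PAGE gel carrying equal amounts of treated and untreated LPS, plus untreated LPS diluted tenfold. A remaining ladder weaker than the dilution indicates about 90% cleavage or more.

If the ladder survives, she raises acetic acid and SDS to 2% each, and then to 4% each if required. At each level she heats at 100°C for about four hours, sampling hourly for the gel. The bulk sample receives the gentlest treatment that clears the ladder. Isolates that already cleave stay on the routine recipe, because unnecessary hydrolysis degrades lipid A.

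**Question 3. If stronger treatment was needed, what must happen before filing?**

She should cleave an independent LPS preparation another way, for example in 1 M acetic acid at 100°C for 1.5 to 4 hours, and see whether the spectra agree. She should also look for loss of phosphate (80 Da), aminoarabinose (131 Da) and acyl chains. Both acid treatments could inflict the same damage, so it helps to put an easily cleaved isolate through the routine and stronger conditions and see which peaks change. Every library record should state the conditions used.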